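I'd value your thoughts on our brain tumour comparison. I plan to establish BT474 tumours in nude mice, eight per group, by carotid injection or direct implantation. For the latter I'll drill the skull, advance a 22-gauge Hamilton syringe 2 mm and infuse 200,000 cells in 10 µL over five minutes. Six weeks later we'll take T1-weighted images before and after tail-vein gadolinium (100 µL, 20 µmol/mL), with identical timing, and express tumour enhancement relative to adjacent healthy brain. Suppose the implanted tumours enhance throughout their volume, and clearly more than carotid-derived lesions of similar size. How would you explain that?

Following the gadolinium first, you are giving 2 µmol, or roughly 0.1 mmol/kg, which is a standard dose. Most distributes through the body's extracellular fluid and leaves through the kidneys, while in healthy brain it stays within vessels. Your reference tissue and fixed timing largely account for delivery differences, so extra enhancement mainly reflects more leakage and more extracellular space in which contrast can collect.

Could that leakage come from the needle wound? A 22-gauge needle is about 0.7 mm wide and causes real injury, but the barrier largely reseals over days to a few weeks. Any residual leak at six weeks should follow the track. To explain your result, it would have to supply the whole tumour strongly within minutes, and diffusion over that time covers only a few tenths of a millimetre. That is unlikely for a well-established mass.

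The cells could also go astray. Ten microlitres is a large volume at 2 mm depth, and some may reflux to the meninges or enter a ventricle, where tumours can acquire vessels without a blood–brain barrier. Slow infusion limits this but does not prevent it. Such growth would show as a surface or ventricular mass, so check the location on your images and analyse those deposits separately. It would not account for enhancement throughout a mass within the parenchyma.

The likeliest explanation is that the implanted tumours really do have a more permeable blood–tumour barrier. A concentrated deposit of cells grows as a compact mass that must recruit new, leaky vessels. Carotid-delivered cells lodge individually, cross the vessel wall and initially grow along existing brain capillaries, retaining more of their barrier properties. Comparing lesions of similar size makes size alone a poor explanation. I would read this as a real vascular difference between the models, with implantation likely to overstate how readily small polar drugs reach blood-borne metastases.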